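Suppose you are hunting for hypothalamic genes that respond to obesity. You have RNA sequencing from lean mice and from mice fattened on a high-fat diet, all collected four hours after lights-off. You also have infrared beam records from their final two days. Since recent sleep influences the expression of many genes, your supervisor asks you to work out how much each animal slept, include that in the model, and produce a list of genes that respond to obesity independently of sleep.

A hurried list could label sleep-driven genes as independent of sleep. Converting beam silence into sleep can erase the excess that EEG reveals in obese mice, so your adjustment would leave that difference behind. Cutoffs of 20, 30, 40 and 50 seconds all fall short. Raw counts cannot stand in either, because diet can change sleep without changing movement in step. So call your covariate locomotor activity, and say that sleep's contribution remains unknown. To adjust for sleep itself, record EEG/EMG before collecting tissue in a new cohort.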